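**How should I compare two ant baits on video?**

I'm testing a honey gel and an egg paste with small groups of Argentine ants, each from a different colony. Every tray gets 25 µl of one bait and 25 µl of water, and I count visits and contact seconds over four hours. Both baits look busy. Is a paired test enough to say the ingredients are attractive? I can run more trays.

**Best answer**

Testing bait against water is customary, but it mixes up ingredients with the presence of a lasting, moist blob. Fruit flies can spend far longer at plain agar than at water, and may visit it about as often as real bait. The evidence is limited and may not carry over to ants, so measure it in yours.

The change that matters most is to **put each bait directly opposite plain agar, and run agar opposite water in other trays**.

To prepare the blank, heat agar in water until dissolved, leaving out sweeteners, colouring and preservatives. Pipette 25 µl portions while warm and let them set. A 1–2% gel is only a starting guess, so use ant-free trays to find a concentration that stays domed and bait-sized for four hours. Replenishing water is no sure substitute, because the difference can appear before it dries.

Set up four pairings: honey with agar, egg with agar, agar with water, and honey with egg. Keep a water pairing as well for any bait that dries quickly. Use two droplets per tray, randomise left and right, and give a separate drinking supply. Test ants in different seasonal conditions separately. Write down when droplets dry, and continue watching those spots for feeding on residue.

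Now use your paired test on visits, with independent trays as replicates. Give bait-to-agar ratios and confidence intervals. Model contact seconds separately as arrestment, then repeat both analyses using only footage from before drying. Each pairing needs its own analysis: agar may be popular beside water and ignored beside food, which makes pooled blanks and chained ratios misleading.

Should agar outdraw water while a bait fails to outdraw agar, you haven't demonstrated attraction beyond a foodless droplet. The bait could still stimulate feeding, and a nonsignificant result doesn't make the two equal. None of this establishes long-range attraction or control outdoors.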